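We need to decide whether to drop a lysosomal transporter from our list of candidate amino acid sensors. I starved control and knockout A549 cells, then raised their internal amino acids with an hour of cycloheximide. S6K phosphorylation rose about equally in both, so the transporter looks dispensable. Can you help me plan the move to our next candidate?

Keep this candidate until you retest it. Cycloheximide may have depleted NPRL2 in both lines, weakening GATOR1's inhibition of mTORC1 and masking a sensing defect. That explanation is unproven, but tagged, overexpressed NPRL2 has a half-life of only about 15 minutes.

Withdraw amino acids for 50 minutes, then return the full mixture, with glutamine, for 10 minutes without the drug. Keep serum and glucose fixed. Compare each line's phospho-T389 to total S6K ratio with its mock-treated starved control, and base your decision on whether the knockout responds less.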